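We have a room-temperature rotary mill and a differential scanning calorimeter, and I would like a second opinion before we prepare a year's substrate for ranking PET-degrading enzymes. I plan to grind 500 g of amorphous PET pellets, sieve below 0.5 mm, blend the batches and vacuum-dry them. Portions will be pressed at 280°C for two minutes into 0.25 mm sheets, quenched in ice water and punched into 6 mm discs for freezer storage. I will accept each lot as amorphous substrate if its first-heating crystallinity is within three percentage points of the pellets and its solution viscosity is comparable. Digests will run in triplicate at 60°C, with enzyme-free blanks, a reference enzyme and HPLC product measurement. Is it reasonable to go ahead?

Grinding at room temperature can warm PET past its glass transition, around 75°C, and the combination of heat and strain can crystallise it. That would matter if we digested the powder, because these enzymes attack crystalline regions very slowly. But we then press at 280°C, above the melting range of roughly 250–260°C. With a thermal diffusivity near 0.1 square millimetres per second, heat crosses a 0.25 mm sheet in about a second, so two minutes should erase the crystals and orientation left by milling.

Crystals could return on cooling, but the same thinness lets ice water take the sheet through its crystallisation range within seconds, which is fast enough for PET. First-heating calorimetry, with cold crystallisation subtracted from melting, then checks the material as the enzymes will meet it. Since the pellets are themselves amorphous, agreement within three points is a meaningful test.

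Melting would not undo chain scission, so the discs could match the pellets in crystallinity while having shorter chains. Water in the melt is the main cause, and vacuum-drying followed by a brief press limits it. Solution viscosity tracks chain length, so substantial damage from either the mill or the press would show up before we accepted a lot.

That leaves drift over the year. Quenched PET slowly relaxes as a glass, but a freezer holds it some 90 degrees below its transition, where the change is very slow. Discs will relax faster in water at 60°C, but every enzyme starts with the same material and geometry under the same conditions. The reference enzyme would reveal shifts between runs, while the blanks account for any product released without an enzyme.

Yes, it is reasonable to go ahead as planned. I am fairly confident that the discs will give a fair ranking, because melting removes the structural effects of grinding and the acceptance tests cover the damage that could remain.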